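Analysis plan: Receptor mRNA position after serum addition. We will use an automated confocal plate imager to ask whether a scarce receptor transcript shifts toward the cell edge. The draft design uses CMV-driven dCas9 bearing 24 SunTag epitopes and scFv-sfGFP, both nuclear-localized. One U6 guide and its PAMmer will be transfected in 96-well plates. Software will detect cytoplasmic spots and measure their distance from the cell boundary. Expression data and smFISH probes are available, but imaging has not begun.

The pairing of one U6 cassette with CMV-driven dCas9 is the weak point. Guide is likely to run short, leaving unloaded protein in nucleoli and excess protein in the cytoplasm. SunTag brightens that protein too, so wells without spots could be misread as lacking transcript. We will correct the balance before measuring position.

1. We will put six complete guide cassettes on one plasmid, each containing a U6 promoter, spacer, scaffold and Pol III terminator. Because the transcript is scarce, these will cover three sites, with two cassettes and a matching PAMmer per site, recruiting up to 72 fluorophores. A separate CMV-mCherry unit with a polyadenylation signal will mark transfection.

2. We will join the cassettes by Gibson assembly with unique linkers, propagate them in a recombination-deficient strain and confirm their number.

3. We will express dCas9 under Tet-On control. Doxycycline will start near 1 µg/mL, 12 hours before transfection, and be titrated to give visible nuclei and dark cytoplasm without guide.

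4. We will deliver plasmid and PAMmers and image about 24 hours later. Pilot wells will compare one, three and six cassettes against an abundant transcript. Every construct will have a copy-matched non-targeting control. This check is needed because the evidence comes mainly from abundant transcripts in U2OS cells, and the best copy number is unknown.

5. For about 100 mCherry-positive cells per condition, we will compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). Pilot ratios should increase with cassette count and exceed controls. Persistently bright nucleoli will prompt a review of guide supply and induction before any spacer is replaced.

6. We will require receptor spots to colocalize with smFISH and weaken with PAM-proximal mismatches, since distal mismatches may be tolerated. Receptor RNA and protein levels must be unaffected by labeling.

7. Only then will we compare spot-to-edge distances between serum-treated and untreated wells, using identical induction and detection settings.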